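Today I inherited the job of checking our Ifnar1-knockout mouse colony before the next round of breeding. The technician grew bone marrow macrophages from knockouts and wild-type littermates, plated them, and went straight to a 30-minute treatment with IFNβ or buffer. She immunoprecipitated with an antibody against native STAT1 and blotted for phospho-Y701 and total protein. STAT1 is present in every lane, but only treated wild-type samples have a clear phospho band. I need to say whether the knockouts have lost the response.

My first reading is that they have. Is there any reason to distrust a STAT1 pull-down here?

I would hesitate if the protein had been transiently expressed from a plasmid. Surplus STAT1 sometimes carries phosphate on Y701 regardless of the receptor, blurring the difference between responsive and unresponsive cells. Laboratories differ in whether they see this, with no known explanation, so I could not have taken empty knockout lanes for granted.

These macrophages went directly from culture to stimulation, however, and the antibody captured their own STAT1. Nothing was overexpressed. Vector controls and an expression series would serve no purpose, and the buffer and littermate comparisons I need are already there.

I will do the standard densitometry, normalizing each phospho band to its total STAT1 band and comparing IFNβ with buffer for each mouse. Because the buffer signals are near the detection limit, I will plot the normalized values instead of quoting an unstable fold change. Then I will report that the knockout macrophages show no detectable STAT1 response to IFNβ under these conditions.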